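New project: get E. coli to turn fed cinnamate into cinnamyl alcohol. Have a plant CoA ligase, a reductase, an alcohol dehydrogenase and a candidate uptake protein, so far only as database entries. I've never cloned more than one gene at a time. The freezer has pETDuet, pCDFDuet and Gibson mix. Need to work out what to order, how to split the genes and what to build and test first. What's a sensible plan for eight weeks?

Put the ligase and reductase in pETDuet, and the dehydrogenase and uptake protein in pCDFDuet. Test the first pair early, since cinnamate enters E. coli unaided and native enzymes reduce cinnamaldehyde, so two genes may already give product.

1. In week 1, check that your ligase accepts cinnamate, as many 4CLs strongly prefer hydroxylated substrates. If unsure, order a second with published cinnamate activity. Order codon-optimised genes without targeting peptides, with 25 to 30 bp Gibson overlaps for the NcoI site (first cassette) or NdeI site (second). Get BL21(DE3), a cloning strain, screening primers and standards of the acid, aldehyde and alcohol.

2. In week 2, set up a C18 HPLC method, reading near 250 nm for the alcohol and 280 nm for the others. Test host growth with 0.5 to 3 mM cinnamate and check that the alcohol survives in culture.

3. In weeks 3 and 4, clone one gene at a time, building both plasmids in parallel. Keep the dehydrogenase-only intermediate and sequence the whole plasmids. Include the reductase, which releases CoA, whenever the ligase and uptake protein share a cell. Those two alone might trap CoA as a dead-end thioester even uninduced in rich medium, though this is untested for cinnamate.

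4. In week 5, compare empty vectors with two, three and four genes in triplicate, using empty pCDFDuet where needed. Grow in TB with carbenicillin and spectinomycin to OD 0.6, induce with 0.1 mM IPTG at 25 °C, and add 1 mM cinnamate three hours later. Sample at 0, 6, 24 and 48 hours.

5. In weeks 6 and 7, fix the bottleneck. Untouched cinnamate points to the ligase or reductase, so check solubility and try 18 °C. Accumulating aldehyde calls for more dehydrogenase. If the uptake protein slows growth without raising titre, drop it. If material goes missing, look for 3-phenylpropanol at 210 nm.

6. In week 8, repeat the best condition from fresh transformants.

If the budget allows, buy the pETDuet pair ready cloned, which removes the cloning step that everything else depends on.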